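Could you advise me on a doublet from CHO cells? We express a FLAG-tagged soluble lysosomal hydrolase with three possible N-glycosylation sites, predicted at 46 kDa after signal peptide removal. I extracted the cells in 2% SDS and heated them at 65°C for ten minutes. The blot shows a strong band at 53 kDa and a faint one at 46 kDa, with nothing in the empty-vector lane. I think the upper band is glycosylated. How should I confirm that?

Your reading is reasonable, and you can go straight to a glycosidase digest. This pattern needs more caution when a protein has many transmembrane helices. Such proteins can run below their predicted mass and aggregate in heated SDS, giving an upper band that resembles a glycoform, so they need a comparison with a cold, mild extraction first. Your hydrolase is soluble and has no such helices, so keep your present preparation.

1. Denature the lysate with heat and reducing agent, and divide it into three portions.
2. Treat one with PNGase F, diluting the SDS and adding nonionic detergent as the supplier directs. Treat the second with Endo H, and incubate the third without enzyme.
3. Run all three in adjacent lanes and blot for FLAG.

Each N-glycan typically adds roughly 2 to 3 kDa, so three would account for your gap. If PNGase F moves the upper band to about 46 kDa and the mock is unchanged, label it N-glycosylated. Sensitivity to Endo H would further indicate high-mannose or hybrid glycans.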